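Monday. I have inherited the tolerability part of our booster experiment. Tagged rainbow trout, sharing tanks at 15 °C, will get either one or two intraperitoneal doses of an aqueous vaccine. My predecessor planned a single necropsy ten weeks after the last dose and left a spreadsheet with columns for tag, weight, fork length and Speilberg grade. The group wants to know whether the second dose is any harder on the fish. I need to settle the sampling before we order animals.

What could a booster do that this spreadsheet would show? Mostly, it could cause adhesions. Speilberg grades ignore pigment until 5–6, yet trout often develop it after aqueous bacterins with nothing stuck together. I could get matching low grades from quite different reactions.

My most important change is therefore two extra columns, one for pigmentation and one for adhesions, each running from 0 for none through 1 for single and 2 for moderate to 3 for extensive. Fluid and fibrin need their own entries, since none of the grades captures them.

Injection itself can leave pigment, so I need fish given buffer once and twice, plus uninjected fish. If we test an adjuvant, I will add antigen alone and an oil-adjuvanted benchmark. Week ten could miss a passing reaction, so I will also sample three weeks after the last dose.

At the bench, I will note distension first, then open the belly clear of the injection sites. I will log fluid and vaccine residue separately and search the fat under each puncture before grading.

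Even from fish that look normal, I will fix injection sites with their fat, anterior kidney, spleen, liver and heart. Hematoxylin and eosin will show inflammation and necrosis, and martius scarlet blue will show fibrin in red. Fibrin inside vessels would suggest thrombosis, though a vaccine cause is unproven. Unvaccinated trout also have fibrin, melanomacrophages, Mott cells and vacuolated livers, so I must compare timing, location and frequency with same-day controls.

For each score and date, I will run Kruskal–Wallis and Dunn's tests, and I will tabulate every finding as affected/examined. I will check K = 100 × weight (g) / fork length (cm)³ against the necropsies, because fluid can pass for good condition.

The evidence on timing is thin, so our own two samplings must show what fades. They will not tell me whether small spots matter to the fish.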